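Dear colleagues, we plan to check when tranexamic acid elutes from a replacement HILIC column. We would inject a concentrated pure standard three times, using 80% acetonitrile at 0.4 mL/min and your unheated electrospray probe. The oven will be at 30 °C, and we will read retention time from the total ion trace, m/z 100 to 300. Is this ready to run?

Yes to the booking, and here is how we judged the method. A detector that alters molecules can spread one compound over several forms, which misleads anyone who counts only the expected one. On this probe, fast flow and high nebulizing gas can push almost all your drug from [M+H]⁺ at 158 into its acetonitrile adduct at 199. A trace assay would therefore often do better using the adduct.

Your question, though, concerns time. Both ions arise after the column, so they appear together, and both fall inside your scan. Shifting signal between them cannot move the peak. Run the three injections as written and report the mean time at the apex.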